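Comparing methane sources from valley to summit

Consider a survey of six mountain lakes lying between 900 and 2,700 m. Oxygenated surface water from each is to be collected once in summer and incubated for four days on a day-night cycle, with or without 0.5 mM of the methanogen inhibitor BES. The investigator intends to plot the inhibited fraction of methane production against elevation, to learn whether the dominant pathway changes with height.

Each lake is visited only once, yet a lake's response to BES changes from date to date. Under these conditions, BES actually increases net production in roughly a third of incubations. An apparent elevation trend could thus reflect where stimulation happened to occur, and a zero could be inhibition offset by stimulation.

Visit every lake several times. Follow triplicate treated and untreated bottles for 96 hours, sampling at intervals of 6–24 hours. At the start and end, measure genes and transcripts for mcrA and methanogen 16S rRNA. Lower production under BES together with expressed markers supports a methanogen contribution. Production with markers consistently absent indicates some other source.

Is this certain to resolve the pathways? No. Markers supply no rate and cannot correct a stimulated bottle, so confidence comes only when they agree with the methane curves.

Leave every stimulated incubation out of any calculation of shares, and report it as stimulation. Compare the lakes by where gas and marker evidence agree, and list the remaining cases as unresolved.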